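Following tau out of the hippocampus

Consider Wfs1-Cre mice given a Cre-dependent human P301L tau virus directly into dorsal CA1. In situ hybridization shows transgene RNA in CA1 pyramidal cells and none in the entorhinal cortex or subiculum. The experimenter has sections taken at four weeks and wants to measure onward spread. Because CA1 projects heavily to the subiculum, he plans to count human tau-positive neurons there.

His plan is sound. Predicting spread from this driver becomes unreliable when the source is the medial entorhinal cortex. There, at AP −4.85 and ML +3.45 mm, limited evidence indicates that DV −3.3 gives CA1-selective spread, while −3.7 favors the dentate gyrus and labels CA1 more weakly. These mice express the transgene in CA1 itself, so entorhinal depth plays no part. He should follow the known projection, count tau-positive subicular somata, divide by the area sampled and report one density per mouse.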